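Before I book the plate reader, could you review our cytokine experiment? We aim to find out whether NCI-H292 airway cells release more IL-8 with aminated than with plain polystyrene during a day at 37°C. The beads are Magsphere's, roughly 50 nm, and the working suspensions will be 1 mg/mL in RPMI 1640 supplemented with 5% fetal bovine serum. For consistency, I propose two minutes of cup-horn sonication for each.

Use two mixing procedures. The cup-horn causes those aminated beads to clump in your medium, but the plain beads remain mostly individual particles. Any difference in IL-8 would then have two possible explanations, the amine surface and the clumping.

Your two minutes are fine for the plain beads. Set 30 W, cycle 20 seconds on and 20 seconds off, and work at room temperature. Once the plates are ready, dilute the aminated beads, vortex them without any sonication, and add them directly.

Size both preparations by dynamic light scattering against medium blanks, and check with electron microscopy that most beads are separate. For the aminated beads, accept a few doublets and triplets and a polydispersity index, the measure of size spread, near 0.2.

Repeat the sizing when you harvest. By 24 hours at 37°C, the vortexed aminated beads have a much broader distribution, with aggregates chiefly below 100 nm. Add an early supernatant collection, and present the 24-hour IL-8 result as a response to beads that began mostly single and partly aggregated during exposure.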